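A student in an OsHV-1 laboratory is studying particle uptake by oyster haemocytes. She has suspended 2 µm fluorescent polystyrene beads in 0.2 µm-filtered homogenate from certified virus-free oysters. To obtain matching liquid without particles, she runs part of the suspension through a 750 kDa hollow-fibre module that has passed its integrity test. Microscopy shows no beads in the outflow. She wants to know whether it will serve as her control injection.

A feed concentration C, a transmitted fraction f and an injection volume V give a carried-over dose D = C × f × V. For infected tissue, C × V can be millions of OsHV-1 genomes and f can approach 0.05 at 750 kDa, so D can remain lethal. Membrane choice then needs an infectivity assay.

Here the oysters are virus-free, making viral C zero. The beads are roughly ten times wider than a virion and far larger than the pores, making their f effectively zero, as microscopy confirms. Choosing by size is sound, and she can use the filtrate.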